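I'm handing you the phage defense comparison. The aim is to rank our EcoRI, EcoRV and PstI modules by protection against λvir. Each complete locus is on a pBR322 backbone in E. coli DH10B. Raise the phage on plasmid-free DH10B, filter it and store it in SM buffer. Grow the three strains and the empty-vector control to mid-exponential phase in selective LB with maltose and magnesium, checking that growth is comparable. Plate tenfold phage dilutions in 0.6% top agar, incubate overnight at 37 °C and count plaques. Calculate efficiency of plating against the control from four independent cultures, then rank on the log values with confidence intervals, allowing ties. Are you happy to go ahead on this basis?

For this ranking to work, the incoming phage must carry sites for each enzyme and lack the matching methylation. Lambda has five EcoRI sites and roughly twenty to thirty each for EcoRV and PstI, so all three have targets. Plasmid-free DH10B has none of the corresponding methyltransferases, and its Dam and Dcm methylation should not protect those sequences. The unequal site counts may influence the order, but that is part of protection against λvir, which is the stated question.

Could the host interfere? DH10B lacks EcoKI restriction and the methylation-dependent Mcr and Mrr systems, so it should neither restrict the stock itself nor attack DNA modified by the modules. Its recA defect should not prevent plaques, since λvir retains its red and gam functions. Maltose and magnesium support adsorption, and the virulent phage avoids complications from lysogeny.

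I also considered escape. A phage that becomes methylated before it is cut produces protected progeny and can form a plaque, but the frequency of that event is just what efficiency of plating measures. It would be more troublesome in a liquid growth assay, where escapees could overrun the culture. Expression may differ among the loci, yet that is a property of the modules being compared on a common backbone. Selection and the growth check address plasmid loss and obvious toxicity. Finally, tenfold dilutions of an ordinary lambda stock should span even strong restriction, and allowing ties avoids forcing an order on similar results.

I would go ahead as planned. None of these risks looks strong enough to justify a change, and I am fairly confident that the comparison is unlikely to mislead as a ranking of these three constructs against λvir in this host.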